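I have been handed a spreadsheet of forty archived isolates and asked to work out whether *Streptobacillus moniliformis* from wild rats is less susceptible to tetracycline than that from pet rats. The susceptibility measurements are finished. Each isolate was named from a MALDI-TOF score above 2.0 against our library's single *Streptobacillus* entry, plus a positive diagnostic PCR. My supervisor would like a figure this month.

Before plotting, I need to know that I am comparing one species. So far I have only the genus. A sister species with no library entry can pass both tests even when distant relatives fail. If it is commoner in wild rats, I could mistake a species difference for an effect of origin.

I will relabel everything "*Streptobacillus* sp." and compare nearly complete 16S sequences, including the first 300 bases, with type strains. I want roughly 99.8% identity, as 98% admits sisters. Then I will build a bootstrapped maximum-likelihood tree from aligned, concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates. Doubtful cases get average nucleotide identity in both directions against the type strain, with a 95–96% boundary.

Only confirmed members will enter the comparison, and I will show the others separately. Evidence on these misidentifications is limited and varies between labs, so I will count how many of our names actually change.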